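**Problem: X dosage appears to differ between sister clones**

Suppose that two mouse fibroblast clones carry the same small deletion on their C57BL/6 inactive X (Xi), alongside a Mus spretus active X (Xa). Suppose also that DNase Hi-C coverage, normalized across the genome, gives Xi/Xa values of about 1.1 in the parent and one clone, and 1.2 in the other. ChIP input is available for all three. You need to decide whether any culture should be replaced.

Such coverage combines ligations within and between chromosomes. The within-chromosome pairs inflate the Xi by roughly 10–20%, and edited clones can exceed their parent without gaining copies. Differences between lines might reflect Xi folding or might equally reflect clone or library properties.

Recount read ends using only between-chromosome pairs. In each library, divide the X's C57BL/6-to-spretus ratio by the genome-wide ratio, and compare with ChIP input, which takes precedence. Keep the cultures where both are near 1, and karyotype any others before replacing them.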